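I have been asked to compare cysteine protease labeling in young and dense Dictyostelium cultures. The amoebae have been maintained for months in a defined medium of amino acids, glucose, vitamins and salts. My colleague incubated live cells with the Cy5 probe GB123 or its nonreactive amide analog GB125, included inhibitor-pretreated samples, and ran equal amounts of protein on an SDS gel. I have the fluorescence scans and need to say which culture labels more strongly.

Should I expect anything in the amide lane? With serum-grown cells I would, because these non-quenched probes label serum albumin without their warhead, leaving a strong band near 66 kDa that survives SDS-PAGE in both probe lanes. But these amoebae live on amino acids, glucose, vitamins and salts, so there is no serum albumin to label. I can treat GB125 as an ordinary negative control and expect an essentially blank lane. I will measure the GB123 bands that the inhibitor suppresses and the amide lacks, subtract local background, normalize to loading, and compare the cultures.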